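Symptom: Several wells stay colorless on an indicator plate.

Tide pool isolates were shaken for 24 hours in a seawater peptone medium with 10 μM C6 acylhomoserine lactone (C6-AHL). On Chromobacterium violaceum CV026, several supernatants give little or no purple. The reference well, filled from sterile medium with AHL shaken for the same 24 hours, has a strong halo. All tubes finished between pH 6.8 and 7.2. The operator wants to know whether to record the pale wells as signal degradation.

The usual approach is to read halo loss in the growth medium as a hit, and its weakness is that some media abolish the response unaided. Seawater R2A and casamino acids media can do so, making every isolate appear positive. In such cases, pelleted cells must be incubated with AHL in phosphate-buffered saline instead.

Here the reference well rules that out. It contains the same medium, incubated for the same time without cells, and it is strongly purple. Keep the present medium and score the plate normally.

1. Measure each halo against the incubated reference. Record isolates with absent or smaller halos as presumptive degraders.
2. Record the final pH values. All are below 7.5, so they pass the check for alkaline inactivation.
3. Grow fresh cultures of the hits and divide each in two. Heat one half at 100°C for 15 minutes and let it cool.
4. Add C6-AHL to 10 μM in both halves. Shake at 30°C and about 150 rpm for 24 hours, together with sterile medium with and without AHL, and check the pH again.
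5. Prepare LB plates topped with 5 mL of 0.7% soft agar seeded 1:100 with overnight CV026. Centrifuge the samples, place equal volumes of supernatant in 6 mm wells, and incubate for 24 hours at 30°C.
6. Confirm that the reference is purple, then compare the halves. A halo restored by heating supports heat-sensitive activity. A halo missing from both points to adsorption or heat-stable activity.
7. Verify depletion in ethyl acetate extracts by liquid chromatography with mass spectrometry. Report percent loss as 100 × (1 − sample signal / incubated control signal).

Include the incubated sterile reference in every later run, particularly if the medium or incubation time changes.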